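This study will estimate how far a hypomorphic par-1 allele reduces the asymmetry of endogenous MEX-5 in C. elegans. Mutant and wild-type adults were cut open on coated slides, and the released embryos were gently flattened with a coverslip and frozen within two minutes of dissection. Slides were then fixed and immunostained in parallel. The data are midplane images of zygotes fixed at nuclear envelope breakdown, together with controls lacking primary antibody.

No exclusion for mounting stage is planned. Such a rule is warranted when weakly polarizing embryos are flattened before maternal pronuclear migration and continue developing under pressure. These zygotes were at envelope breakdown within two minutes of leaving the uterus, so they had established polarity well before meeting a coverslip.

All intact zygotes will therefore be scored conventionally. We will subtract control background from mean intensities in fixed anterior and posterior windows, take their ratio, and report the genotype difference with a confidence interval that accounts for grouping by slide.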